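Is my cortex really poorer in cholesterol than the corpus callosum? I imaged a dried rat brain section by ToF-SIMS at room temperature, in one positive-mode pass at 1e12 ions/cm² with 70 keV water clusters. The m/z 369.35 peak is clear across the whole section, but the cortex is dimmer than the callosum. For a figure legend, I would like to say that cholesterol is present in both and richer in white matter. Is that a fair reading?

Counts at a fixed dose depend on how much material each impact ejects and ionises, as well as on how much cholesterol is there. A dark region can therefore reflect the beam. That becomes a concern when grey matter is nearly blank under Ar/CO2 clusters, which fragment little but give weak cholesterol signals, or under C60, whose grey-matter performance differs between labs. The remedy in those cases is to image again with water clusters.

You already used water clusters, and your cortex has a clear peak. Water enhances ionisation, shows cholesterol in both grey and white matter, and appears less prone to matrix effects. There is no reason to repeat the image with another beam.

Your reading is fair, and it agrees with the familiar enrichment of cholesterol in myelin. Write the legend as planned, giving the ion, polarity, beam energy and dose as usual. If you later want to state a numerical concentration ratio, compare your callosum-to-cortex signal ratio with independently measured concentrations first.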